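Green but tightly curled leaves can belong to a plant that is resisting a virus well. A transferred gene may cut viral load and yellowing while barely affecting curling. On a single severity scale, the stubborn symptom dominates, and the gene seems weak.

Cells on fluorescent gelatin digest dark spots underneath themselves and also at a distance, probably by releasing enzymes in vesicles. Distant spots can change far more than local ones, and counting them together understates that change. In both examples, the less responsive ingredient flattens the combined result.

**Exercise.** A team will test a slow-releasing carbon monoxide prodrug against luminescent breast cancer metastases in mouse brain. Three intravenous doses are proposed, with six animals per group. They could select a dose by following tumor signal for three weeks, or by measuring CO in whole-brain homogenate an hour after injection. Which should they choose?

**Solution.** The homogenate merges two contributions, and a stable one can overshadow a changing one. CO made by the brain itself corresponds to the curling and the local spots. Delivered CO corresponds to the yellowing and the distant spots. In lung, effective dosing can leave total CO statistically unchanged, probably because of the endogenous pool. Brain may behave similarly, in which case a useful dose would be recorded as failed delivery.

Symptoms and spots can be tallied separately, but this assay cannot distinguish CO by source. The team should therefore follow the tumors, with no requirement that tissue CO increase. They should pair every dose with its CO-depleted product, image weekly and check tolerability. The dose to advance is the lowest tolerated one whose growth slope is usefully below its control's, with a 95% confidence interval for the difference that excludes zero.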